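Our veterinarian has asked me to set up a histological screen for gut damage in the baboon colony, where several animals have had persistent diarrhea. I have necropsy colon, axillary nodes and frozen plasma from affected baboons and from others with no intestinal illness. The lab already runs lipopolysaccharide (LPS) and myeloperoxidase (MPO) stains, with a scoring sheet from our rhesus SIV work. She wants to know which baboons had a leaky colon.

Before scoring any case, I need a healthy baboon baseline for each tissue. Our rhesus cutoffs may not transfer, because local staining reflects uptake, retention and resident cells as well as leakage. Healthy African green monkeys have more colonic LPS and MPO than healthy rhesus, as much as some chronically infected rhesus, yet their epithelium is intact and their peripheral nodes are almost free of LPS. That evidence is narrow, and diet, microbiota or staining batch could contribute. I can only learn what is normal for baboons by measuring it.

1. I will stain healthy and affected baboons together, including chronically infected rhesus tissue as a positive control.
2. For LPS-core and MPO, I will calculate 100 × positive area / tissue area, averaging about 9–12 fields at 200× per animal. I will judge departures from baseline against the spread among healthy baboons.
3. To see the barrier itself, I will stain claudin-3, trace three or four stitched stretches of epithelium at 100×, and calculate 100 × damaged length / total length.
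4. I will add polyclonal anti-E. coli as a second microbial stain, since it can be sparse where LPS is plentiful.
5. I will apply both microbial stains to the axillary nodes to look for spread beyond the gut.
6. I will check my reading against LPS, soluble CD14 and intestinal fatty acid-binding protein in each animal's plasma.

I will report barrier failure where staining exceeds the baboon baseline, the epithelium has breaks and microbial products have reached the nodes. If the colon stains heavily in healthy and affected animals alike, but the lining is continuous and the nodes are clean, I will report local containment, whatever grade the rhesus sheet would assign.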